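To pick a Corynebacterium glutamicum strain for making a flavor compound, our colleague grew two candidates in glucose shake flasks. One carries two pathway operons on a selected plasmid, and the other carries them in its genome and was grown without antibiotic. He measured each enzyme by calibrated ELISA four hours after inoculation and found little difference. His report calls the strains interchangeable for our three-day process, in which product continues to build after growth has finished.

The assays show that the strains start alike, but the recommendation needs a sample from early stationary phase. Enzyme levels can separate as growth ends, and selection does not prevent plasmid expression from declining. Because this process keeps running past that point, a late difference could decide which strain is worth using. The repeat should go as follows.

1. Chart optical density, pH and product for each candidate in pilot flasks to find where its growth plateaus.
2. Place the main harvest at the start of that plateau, before density drops. This is the most important correction. Maintain aeration and glucose so that accidental starvation does not dictate the time. Add an early exponential harvest if affordable.
3. Use one pH regime and equalize antibiotic exposure, since the drug itself can affect performance. If the integrated strain is sensitive, include a condition in which neither receives it.
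4. Collect 15–50 mL from each of three cultures per strain, using larger volumes at low density. Chill, centrifuge at 4,000 × g for 10 minutes at 4 °C, and keep pellets at −80 °C. Reserve the supernatants for product assays.
5. Read each ELISA against its protein standard and report nanograms per microgram of soluble protein. Add up each operon as well as the whole pathway, so that one cannot mask the other. Include a native central-metabolism enzyme for reference without assuming it stays level.
6. If both harvests were taken, calculate retention = late abundance ÷ early abundance. A result well under one shows fading, which a late sample alone cannot tell from steady weakness.
7. Investigate low expression by testing for plasmid loss and deletions. If the plasmid construct is later integrated for production, compare again.

This reasoning rests on sparse, correlative evidence from gas-fed clostridia and may not carry over. He should measure day-three titers too, and choose by those if the rankings differ.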